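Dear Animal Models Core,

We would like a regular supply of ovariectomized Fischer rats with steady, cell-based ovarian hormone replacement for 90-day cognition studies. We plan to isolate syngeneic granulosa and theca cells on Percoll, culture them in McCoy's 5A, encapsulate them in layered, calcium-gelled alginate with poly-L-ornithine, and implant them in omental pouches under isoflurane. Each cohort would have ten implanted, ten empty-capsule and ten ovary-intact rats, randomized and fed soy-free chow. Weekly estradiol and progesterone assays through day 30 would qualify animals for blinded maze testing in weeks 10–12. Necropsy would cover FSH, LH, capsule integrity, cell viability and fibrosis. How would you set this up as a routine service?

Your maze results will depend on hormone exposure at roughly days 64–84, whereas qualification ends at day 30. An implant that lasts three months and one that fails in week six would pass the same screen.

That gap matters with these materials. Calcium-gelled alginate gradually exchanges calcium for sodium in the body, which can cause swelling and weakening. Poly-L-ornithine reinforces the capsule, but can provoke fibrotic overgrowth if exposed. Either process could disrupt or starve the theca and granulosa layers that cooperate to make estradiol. Would your necropsy necessarily expose a late loss of output? It should catch rupture or heavy fibrosis, but a gel can change without breaking, and living cells can secrete less. FSH and LH are indirect measures, since residual estradiol, progesterone and inhibin could keep them suppressed through a partial decline. Nor can progesterone stand in for estradiol, which needs further enzymatic steps and both cell types. Every planned check could therefore pass while estradiol falls, and you might read inadequate replacement as a lack of cognitive benefit.

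Syngeneic cells and a well-vascularized site favor survival, but do not guarantee steady secretion. The durability of calcium alginate implants varies between labs, so decline is a risk to measure in your own capsules.

I would make two changes. First, continue weekly estradiol and progesterone assays through day 90 in all three groups, qualifying implants on a preset estradiol range, clearly above empty-capsule values, throughout weeks 10–12. Second, in the first cohort, add otherwise identical capsules gelled with more tightly binding strontium, with matching empty controls. If estradiol fades only with calcium, the gel is implicated. Offer a regular supply only once a formulation has held its output through the testing period.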